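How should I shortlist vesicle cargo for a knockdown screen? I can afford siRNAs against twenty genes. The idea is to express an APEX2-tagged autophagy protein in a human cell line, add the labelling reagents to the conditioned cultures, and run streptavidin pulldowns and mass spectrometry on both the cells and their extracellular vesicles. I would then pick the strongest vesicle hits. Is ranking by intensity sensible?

Change how you label before you rank anything. Biotin-phenol and H2O2 added to conditioned medium label the cells and leave their vesicles without detectable biotinylation. That is established for overexpressed APEX2-GABARAP in HEK293 cells, and I would assume it for your construct. Streptavidin also binds naturally biotinylated proteins, so you could get a list anyway and spend your siRNAs on background.

Take off the medium, untreated, after 48 h of culture with exosome-depleted serum. Spin it for 10 min at 300 × g and 20 min at 2,000 × g, concentrate it tenfold, and bring the vesicles down with a polymer precipitant. Now label that pellet, intact, under normal live-cell conditions and quench it. The cells get their own reaction.

After RIPA lysis, put labelled and unlabelled pellets through identical pulldowns, comparing eluate with flow-through. Polymer collects non-vesicular material too, so capture alone does not place a protein inside a vesicle. Choose your twenty genes from the proteins most enriched in the directly labelled pellet over the unlabelled one.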